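Dear colleague,

Inducible gene deletion is meant to reveal what cells do without a particular protein. In mouse sperm precursors, an essential protein can disappear within days, and the affected cells die soon afterwards. Collect late and you mostly study cells that escaped deletion. Whenever the informative state is temporary, the collection schedule determines what can be learned, which brings me to your project.

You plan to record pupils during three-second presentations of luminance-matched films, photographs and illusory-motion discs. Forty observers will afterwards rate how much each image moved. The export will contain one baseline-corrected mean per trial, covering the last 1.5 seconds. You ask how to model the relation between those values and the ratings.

Your model will receive only the aftermath of each onset, and no statistics can retrieve an effect that has already passed. The export window is your collection day, and the vanishing population is a constriction to illusions that begins reversing at around one second. You might conclude that seeing motion is unrelated to pupil size after removing the best evidence.

Happily, your early data will still exist. Categories can diverge by 350–500 ms, so don't surrender that period to the light reflex. Export entire traces, and calculate the onset-to-offset mean and the 400–650 ms slope. Compare both between observers who did and did not see the same disc move, confirming similar gaze stability. Evidence for a perceptual contribution is still thin, so include matched discs without the illusion as well.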